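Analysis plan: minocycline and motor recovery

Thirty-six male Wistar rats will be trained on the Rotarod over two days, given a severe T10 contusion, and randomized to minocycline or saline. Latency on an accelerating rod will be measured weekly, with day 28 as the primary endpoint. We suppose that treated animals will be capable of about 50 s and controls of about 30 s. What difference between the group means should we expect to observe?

The difference may fall below 20 s, because a third to a half of either arm may not grasp the rod. If a fraction p declines regardless of ability and treatment, the expected difference becomes 20 × (1 − p), roughly 10 to 13 s. If they are instead incapable, their zeros are about right.

A blinded scorer will log attempts, defined as forepaw grasps, separately from latency. We will present results including and excluding non-attempt zeros. The primary analysis will retain them unless successful retries, or locomotor scores, weight, pain and grip all matching successful rats, indicate refusal.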